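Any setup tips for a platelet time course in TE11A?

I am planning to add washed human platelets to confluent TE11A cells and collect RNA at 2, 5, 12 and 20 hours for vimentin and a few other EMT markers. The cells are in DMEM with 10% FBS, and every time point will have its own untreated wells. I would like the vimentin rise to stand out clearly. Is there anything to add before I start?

Yes, add 2 mM EGTA to fresh medium in every well, controls included, then add the platelets immediately and leave it in. Plain DMEM gives you some induction, but EGTA makes the vimentin mRNA response of TE11A stronger without shifting baseline EMT expression. That dose roughly matches the medium's 1.8 mM calcium. Don't be generous, since anything over 3 mM almost kills the response. Five hours is too early for vimentin, so don't worry about flat early points. Go with 2 mM and judge the induction from your 20-hour wells.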